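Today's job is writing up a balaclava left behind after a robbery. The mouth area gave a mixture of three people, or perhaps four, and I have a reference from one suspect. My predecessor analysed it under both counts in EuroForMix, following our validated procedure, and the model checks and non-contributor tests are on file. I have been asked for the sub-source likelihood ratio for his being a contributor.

That label makes me pause when the output comes from MaSTR. Its "sub-source" Simple LR loses track of contributor position between loci and can favour non-contributors when the count is too high. There I would take the Overall LR, which averages whole-profile LRs across positions.

These runs came from EuroForMix, though. Its model ties the suspect to one mixture component across all loci, so that cause of inflation is absent. I will review the filed checks and report its usual LR, stating whether the conclusion differs between counts.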